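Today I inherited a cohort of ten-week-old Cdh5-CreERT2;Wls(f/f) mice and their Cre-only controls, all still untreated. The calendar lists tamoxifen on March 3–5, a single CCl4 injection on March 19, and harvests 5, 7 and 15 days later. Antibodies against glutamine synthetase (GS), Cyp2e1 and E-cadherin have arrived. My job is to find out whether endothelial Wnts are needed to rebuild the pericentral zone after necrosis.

Tamoxifen comes two weeks before CCl4 on this calendar. That head start can prevent visible damage altogether, leaving me no repair to study. Finding leftover Cyp2e1-positive cells wouldn't reassure me, because endothelial Wls mutants can keep some and still have normal transaminases after dosing. Worse, deletion alone removes GS, which I might misread as failed rebuilding.

I'll therefore move CCl4 to day 0 and put the three daily tamoxifen injections after it, for both genotypes. Some mice of each genotype will receive tamoxifen without CCl4 to provide baselines.

I'm also adding a day 2 bleed for ALT/AST, plus histology and F4/80 staining on day 4. Unless initial damage is comparable, I can't attribute later differences solely to repair. Zonation mutants range from apparently protected to normally susceptible, so marker stains can't replace this check.

The harvest intervals can stay. Controls should be nearly restored by day 7, whereas I expect scant GS, narrow Cyp2e1 and persistent perivenous E-cadherin in mutants on day 15. Those expectations rest on few animals, so I'll start with a pilot that includes an earlier bleed.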